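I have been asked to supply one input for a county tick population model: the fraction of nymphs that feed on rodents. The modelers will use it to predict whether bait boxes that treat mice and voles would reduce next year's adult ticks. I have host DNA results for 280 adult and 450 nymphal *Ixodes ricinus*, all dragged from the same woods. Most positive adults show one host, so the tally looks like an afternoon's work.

Host DNA in a tick's midgut can outlast two molts. In adults, the larval meal can show up about as often as the nymphal one, sometimes alone. A rodent-only adult therefore doesn't establish a rodent-fed nymph, and my tally could oversell the boxes.

I'll label adult detections "larval or nymphal meal, stage unresolved," keeping two-host results as possibly two real meals if controls are clean and cross-hybridization is excluded.

The modelers get a range. I'll calculate rodents' share of all host detections in adults (A) and in the once-fed nymphs (L), counting each host once per tick. Their nymphal share is roughly (A − fL)/(1 − f), where f is the larval fraction of adult detections, assuming comparable cohorts and detectability. I'll vary f widely, discard values making any share negative, and endorse the boxes only if the predicted benefit holds throughout.

Carryover evidence is thin and varies between labs, so it may not apply here. I should check against nymphs collected from local animals.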